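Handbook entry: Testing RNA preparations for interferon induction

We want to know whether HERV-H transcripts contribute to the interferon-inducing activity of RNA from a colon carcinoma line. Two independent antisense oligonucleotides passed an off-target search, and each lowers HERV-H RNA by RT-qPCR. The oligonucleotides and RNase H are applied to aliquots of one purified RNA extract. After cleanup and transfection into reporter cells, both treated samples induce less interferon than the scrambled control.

Proceed with the usual controls, and credit HERV-H RNA with part of the extract's activity.

1. Note where the depletion happened. In living cells, knocking down one endogenous retrovirus family can lower distant families, possibly by weakening the interferon or NF-κB signaling that drives their promoters. Those experiments require measuring other expressed families regardless of sequence match. Here the RNA was already purified, so there was no transcription to turn down and that extra panel is unnecessary.
2. Confirm cleavage with primers spanning each cut site, because fragments elsewhere may still amplify. Include no-reverse-transcriptase wells to detect genomic DNA.
3. Check RNA integrity and transfect equal amounts, because degradation or poor recovery could also weaken the response.
4. Compare the two oligonucleotides across replicate digests. Unintended cleavage in a tube depends on base pairing, which the search and the independent sequences address.
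5. Report that cleaving HERV-H RNA reduces interferon induction by this extract. Keep the claim to the extract, since transfection may expose RNA to sensors it would not normally meet.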